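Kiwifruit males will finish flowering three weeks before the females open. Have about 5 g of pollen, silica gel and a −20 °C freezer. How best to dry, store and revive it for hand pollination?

Dry it and freeze it now. Dry kiwifruit pollen keeps well at −20 °C for a year or so, so three weeks is easy.

If it is still in the anthers, leave them on paper at 25 °C overnight and sieve. Spread the pollen thinly over plenty of fresh silica gel, without contact, in a sealed box somewhere cool for 12 to 24 hours. Divide it into airtight tubes holding a day's supply, perhaps 0.5 g, and freeze these in a jar with more silica.

Let each tube reach room temperature for 30 minutes before opening, to avoid condensation. Rehydrate the pollen for 30 to 60 minutes in a dish above damp paper in a closed box, without wetting it, and use it that day.

Test a pinch now and again a few days before flowering, in 10% sucrose with 0.01% boric acid for three to four hours at 25 °C. Germination above 60 to 70% is good, and you can dilute that pollen with about four parts Lycopodium spores. Use weaker pollen with less carrier or neat, and buy replacement pollen if it falls below about 30%.

Brush all the stigmas on a dry morning within three days of each flower opening, returning every two days. Brushing will stretch 5 g much further than spraying.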